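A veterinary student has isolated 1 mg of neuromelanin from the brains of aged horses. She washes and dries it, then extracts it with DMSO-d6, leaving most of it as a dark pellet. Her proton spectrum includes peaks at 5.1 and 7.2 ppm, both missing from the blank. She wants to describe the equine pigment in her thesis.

**Which step matters most?** She should re-extract that pellet two or three times, stirring very slowly for 48 hours in 0.7 mL of fresh DMSO-d6, and record identical long, water-suppressed acquisitions.

**Why is her blank insufficient?** It misses compounds carried by the solid, which loom large when little pigment dissolves.

**Which peaks should she distrust?** She should distrust any that wash out, as 7.2 ppm probably will, or that outpace dolichol's 5.1 ppm signal in a diffusion spectrum. Horse pigment may differ, so she must check that this reference signal persists too.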